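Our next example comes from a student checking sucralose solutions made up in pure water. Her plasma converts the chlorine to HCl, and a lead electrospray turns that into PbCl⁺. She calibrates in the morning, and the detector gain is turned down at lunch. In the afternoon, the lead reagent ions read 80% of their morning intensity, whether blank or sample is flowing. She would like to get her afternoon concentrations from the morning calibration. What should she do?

The usual remedy is to normalize to the reagent ions, and its weakness is that they do not always track the analyte. Remember what happens with phosphorus. Lead is chloride-selective, as its aqueous formation constants suggest, and the PbH₂PO₄⁺ formed from its reagent ions probably goes on ionizing HCl. Reagent depletion then exaggerates the chlorine loss roughly threefold, and you must correct with a chlorine standard measured in that matrix.

Now look at what is in her vials. Sucralose and water supply no phosphorus, and the reagent ions read just as low in the blank. No matrix acid is converting them into something else. The detector is simply giving less signal for the ions that reach it, and that applies to PbCl⁺ as well.

So she should normalize as usual. She subtracts the afternoon blank, divides the net PbCl⁺ signal by 0.80, and reads the concentration from the morning line. She runs her routine check standard to confirm that the calibration carries over, and then she reports her results.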